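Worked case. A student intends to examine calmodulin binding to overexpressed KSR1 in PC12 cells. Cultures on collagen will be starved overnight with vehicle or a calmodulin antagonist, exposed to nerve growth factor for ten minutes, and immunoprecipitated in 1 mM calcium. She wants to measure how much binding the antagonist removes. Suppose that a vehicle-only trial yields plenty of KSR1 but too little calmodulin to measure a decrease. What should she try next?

The design treats stimulated cells as the condition of greatest binding. Yet some complexes belong to the resting state and are dissolved when a pathway switches on. In such cases the stimulated control is the low point, and an effective inhibitor may lift the reading by preventing the switch.

Nerve growth factor could thus have removed the complex before lysis. Whether it does so in PC12 cells has to be tested, but the same proteins give grounds for suspicion. In fibroblasts overexpressing KSR1, EGF releases calmodulin within a minute. The antagonist CGS9343B blocks this without changing resting binding, and so leaves more complex than vehicle, a difference that endures lysis and immunoprecipitation. By abandoning her assay as insensitive, the student might discard the very condition in which the drug's effect is largest.

She should next harvest drug-free cultures at 0, 1, 5 and 10 minutes of stimulation. If even the resting sample lacks calmodulin, detection or the interaction itself is in doubt. A strong initial band that fades would instead establish release. She should then choose a time when fading is complete, and test vehicle and antagonist with and without growth factor in at least three independent experiments. With calmodulin divided by precipitated KSR1 and resting vehicle set to 1, the quantity to compare is stimulated minus resting: about −1 for complete release, and about 0 if the antagonist prevents it.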